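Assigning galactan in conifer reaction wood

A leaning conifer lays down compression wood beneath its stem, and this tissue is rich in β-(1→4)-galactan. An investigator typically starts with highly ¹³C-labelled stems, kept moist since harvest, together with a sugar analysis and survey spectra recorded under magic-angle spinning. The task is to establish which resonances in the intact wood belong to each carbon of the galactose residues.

The telling detail is that this galactan sits in compression wood. Such tissue can hold less than half the water of normal wood without ever having been dried, and its polymers are comparatively immobile and disordered. The familiar primary-wall experiment, direct-polarisation INADEQUATE with rapid recycling, depends on mobile chains with sharp lines. Here the lines are broad and overlap cellulose, so INADEQUATE gives partial assignments with either form of excitation. Humidifying the sample is unlikely to help.

The remedy is to read each residue from its most distinctive carbon, C4, and subtract the overlapping signals.

1. Record a two-dimensional ¹³C–¹³C cross-polarisation proton-driven spin diffusion (CP-PDSD) spectrum with 30 ms mixing. This confines most cross peaks to one residue, whereas 400 ms admits neighbouring polymers. Use a 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition. Room temperature, 600 MHz and 12 kHz spinning are suitable.
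2. Repeat the measurement on galactan-poor opposite wood.
3. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect dimension.
4. Take slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose.
5. Form difference = compression slice − k × opposite slice. Begin by matching cellulose C4 at 89 ppm, then vary k and retain peaks with stable positions.
6. Look for a full galactose pattern in each difference. Backbone C1 lies near 105 ppm, C2, C3 and C5 at 72–76 ppm, and C6 near 62 ppm. Expect broad peaks.
7. Confirm enrichment on separate material by sugar analysis, immunolabelling or solution-state HSQC.

Opposite wood is an imperfect blank, so the differences are not quantitative. Support for the procedure is also limited to severe compression wood in young pine of one species. With other material, first compare one-dimensional CP spectra with direct-polarisation spectra at 2 s and 20 s delays. Sharp galactan lines favoured at 2 s justify direct-polarisation INADEQUATE, while persistently broad lines call for CP-PDSD.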